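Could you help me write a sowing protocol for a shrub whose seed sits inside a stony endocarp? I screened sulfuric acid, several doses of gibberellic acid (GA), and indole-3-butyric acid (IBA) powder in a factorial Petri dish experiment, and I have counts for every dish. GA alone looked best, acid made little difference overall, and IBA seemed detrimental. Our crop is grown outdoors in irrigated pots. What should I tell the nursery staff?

The usual move is to adopt the dish winner, but in draining soil GA alone may do no better than untreated seed, while a losing combination succeeds. Irrigation may remove GA before it crosses an intact endocarp, and IBA powder may encourage mold only where it stays wet. These explanations are untested and the evidence for reversal is narrow, so let your own pots decide. Step 2 matters most.

1. Take your doses from the dishes, and inspect each combination separately. Acid can help with IBA and hurt without it, averaging out to nothing.
2. Sow six groups in your production pots, with normal soil and watering: untreated, acid, GA, IBA, acid plus GA, and all three. Keep the last however badly it did indoors. About 70 seeds per group can reveal large differences, and acid plus GA shows whether IBA is needed.
3. Scarify first, since acid would degrade the hormones, using proper acid protection. Neutralize, wash and dry. Soak in GA, drain and dry again. Dust with IBA last so that soaking cannot remove it.
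4. Count for at least two months, because emergence from soil can take about three times as long as germination in dishes.
5. Compare live seedlings per seed sown with a binomial model. When analyzing dishes and pots together, include treatment, setting and their interaction. Adopt what works in pots, which for some species will be a single treatment.
6. If nothing comes up, check viability before judging any treatment.

Should the staff have to sow immediately, favor whatever evidence exists from soil, and keep small comparison groups. For Cordia boissieri, the recipe is 95% sulfuric acid for 120 minutes, 100 mg/L GA for 24 hours, then 3% IBA powder. Any other species needs its own acid time.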